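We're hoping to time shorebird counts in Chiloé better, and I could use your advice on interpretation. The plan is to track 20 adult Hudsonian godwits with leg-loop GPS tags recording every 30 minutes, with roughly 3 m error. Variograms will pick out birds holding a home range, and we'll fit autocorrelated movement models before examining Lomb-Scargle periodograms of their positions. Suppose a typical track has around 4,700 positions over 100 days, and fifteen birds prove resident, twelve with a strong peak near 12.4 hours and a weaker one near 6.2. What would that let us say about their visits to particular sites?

A period of 12.4 hours matches the main lunar tide, which controls when godwits can reach intertidal feeding grounds. Before accepting that reading, it is worth asking whether the timing of fixes could have produced the peak. A complete 100-day track would contain 4,800 positions, so 4,700 represents about 98% coverage. Gaps would need to be substantial and recur at a suitable interval to create a strong false peak, and so few missing fixes cannot plausibly do that. Schedule or solar charging effects would also tend to appear at 24 hours and its harmonics. The record resolves periods near 12.4 hours to roughly 0.06 hours, comfortably separating them from 12.0, while half-hourly sampling easily captures both peaks. A 3 m error is likewise small beside likely commutes of hundreds of metres or more.

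The 6.2-hour peak could be mistaken for a second schedule of visits. It is exactly half the main period, however, and a bird that stays at a roost, flies quickly to a flat and stays there traces a non-sinusoidal pattern that naturally generates such a harmonic. It therefore provides no independent evidence of returns every six hours.

The result would support the conclusion that twelve of the fifteen residents return to the same parts of their ranges on a tidal rhythm, about twice a day and roughly 50 minutes later each day. The likeliest pattern is alternation between low-water feeding areas and high-water roosts, although a bird need not use the same site on every tide. The other three residents simply lack a demonstrated rhythm. To identify the sites and arrival times, which peak strength alone does not give, the fixes should be mapped against local tidal phase. Counts should then follow a consistent tidal stage, near high water for roosts or on the falling to low tide for flats.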